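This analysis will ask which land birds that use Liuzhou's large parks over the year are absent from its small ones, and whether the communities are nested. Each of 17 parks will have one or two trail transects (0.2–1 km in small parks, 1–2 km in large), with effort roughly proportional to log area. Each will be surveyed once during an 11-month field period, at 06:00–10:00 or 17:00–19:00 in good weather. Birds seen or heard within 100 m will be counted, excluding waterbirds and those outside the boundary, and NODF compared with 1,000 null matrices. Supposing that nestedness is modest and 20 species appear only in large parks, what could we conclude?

The reading depends on whether a species missing from a park's list is really missing from that park over the year. With one visit per transect, it often will not be. A summer visit cannot record winter visitors, a winter visit cannot record summer breeders, and passage migrants may be present for only a few weeks. Even residents are easily missed on one short walk, especially when they are quiet or scarce.

These omissions are not shared equally. Large parks have longer transects, so they will yield more uncommon species even where the same birds use small parks. That can create both apparent nestedness and a sizeable list of species found only in large parks. Meanwhile, visiting parks in different seasons adds turnover that can weaken real nestedness. A modest NODF could therefore be too high or too low, and shuffling the same incomplete records 1,000 times cannot recover the missing birds.

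To answer the annual question, every park needs repeated visits in each season, with large and small parks interleaved by date and time of day. Those repeats would allow detection to be estimated and lists to be compared at similar completeness.

As planned, we could conclude only that 20 species were recorded solely in large parks on the dates visited. We could not say that they are absent from small parks, or that the year-round communities are nested.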